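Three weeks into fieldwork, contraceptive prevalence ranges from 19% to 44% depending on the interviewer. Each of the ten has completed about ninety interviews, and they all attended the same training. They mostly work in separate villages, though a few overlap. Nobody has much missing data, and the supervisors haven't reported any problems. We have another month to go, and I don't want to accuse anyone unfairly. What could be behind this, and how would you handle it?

Village differences are the likeliest explanation for much of this, with differences in how the question is asked next. Chance contributes too: with ninety interviews each, ten identical interviewers would typically span about 15 points, and clustering widens that. Your 25 points deserves a check but is not evidence of misconduct.

Start by comparing interviewers within the shared villages, allowing for age, marital status and parity. If the gaps vanish, that points to place, though the numbers will be small. Also compare their method mixes. Missing condoms or traditional methods suggests weak probing, but so can few implants or injectables, which women may not mention unless each method is named. Few injectables may also mean that covert users lack privacy. Check durations and skip patterns too, because recording "not using" can shorten the interview without leaving missing data.

This week, observe everyone, noting who names the methods, and have a senior female interviewer revisit about ten randomly chosen respondents each, adding more for the highest and lowest. Present it as routine quality control. Prompting may not raise reporting everywhere, so check by having her ask the question as written, then name each method, recording the answers separately. Repeatedly finding missed users with the written question tells you much more about an interviewer than an occasional changed answer.

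Then run a short refresher for all ten on wording, uniform probing and privacy, and randomly split households between interviewers within each remaining village, which separates the two effects. If someone's errors are confirmed, speak privately and redo the affected interviews, keeping both records. If the revisits agree, keep the data and carry on.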